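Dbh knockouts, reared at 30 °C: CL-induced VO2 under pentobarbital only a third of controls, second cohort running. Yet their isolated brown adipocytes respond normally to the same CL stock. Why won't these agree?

My best bet is the pentobarbital. Dbh knockouts are unusually sensitive to several anesthetics, and they lack the norepinephrine and epinephrine needed to support circulation and conserve heat. CL bypasses the nerves at the adipocyte, but brown fat still needs a large blood flow to raise VO2. A cool, hypotensive mouse can't supply that and may absorb the drug slowly, whereas isolated cells are given warmth, oxygen and drug directly.

The quickest test is to run the rest of the second cohort awake at 30 °C. Habituate them to the chambers and injections, and let them settle for about 90 minutes before each run. Give saline and CL at 1 mg/kg s.c. a few days apart in balanced order, and compare quiet periods over two to three hours. If most of the gap closes, anesthesia was the main problem. For any remaining anesthetized runs, titrate to equal depth, keep them warm from induction, and record core temperature, heart rate and oxygen saturation. Even at equal depth the knockouts probably compensate less well, so make the awake result your primary measurement.

If the gap persists awake, the next candidate is lower capacity in the whole depot. Rearing at 30 °C narrows the difference in sympathetic tone but may not erase it, and cell assays select for surviving cells and normalize away cell number. Measure total UCP1 protein per depot. Also, if your cell readout was glycerol or cAMP, check respiration, because lipolysis can be normal with very little UCP1.

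If capacity matches too, suspect poor delivery of blood or fuel even without anesthesia. Measure plasma glycerol and fatty acids before and 15 to 30 minutes after CL. A weak rise points to absorption or white fat lipolysis, which intravenous dosing helps separate, while a normal rise leaves brown fat perfusion as the main suspect.

Your fallback is to restore norepinephrine with L-DOPS, usually 0.5 to 1 mg/g s.c. about five hours beforehand. Leave out benserazide or carbidopa, since they block the peripheral conversion you need. Rescue within hours favors circulatory support, while rescue that takes days favors tissue recruitment.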